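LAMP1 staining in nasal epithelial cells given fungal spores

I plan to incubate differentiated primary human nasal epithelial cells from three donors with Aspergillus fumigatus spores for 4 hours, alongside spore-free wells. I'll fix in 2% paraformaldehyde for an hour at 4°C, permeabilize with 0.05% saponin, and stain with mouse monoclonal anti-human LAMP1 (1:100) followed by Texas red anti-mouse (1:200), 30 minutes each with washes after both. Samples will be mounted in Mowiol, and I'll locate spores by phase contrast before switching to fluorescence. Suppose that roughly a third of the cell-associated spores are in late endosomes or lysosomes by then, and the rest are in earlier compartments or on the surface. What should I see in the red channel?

LAMP1 lies in the limiting membrane of late endosomes and lysosomes. A spore inside one is therefore surrounded by antigen, and at roughly 2–3 µm across it is large enough for that membrane to appear as an outline.

Nonspecific antibody binding to spores could also produce an outline, and spore-free wells would not reveal it. To mislead, however, it would have to rival the staining of an abundant membrane protein. That is unlikely with a monoclonal against human LAMP1 and washes after both antibodies. It should also affect surface spores, which provide an internal comparison, and an isotype control would confirm this.

Saponin permeabilization is reversible, so access could fall if it were washed out. Keeping it in the antibody solutions and intervening washes, as is usual, deals with that.

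The red channel should show bright rings, sometimes patchy or incomplete, around dark centres for roughly a third of the cell-associated spores located by phase contrast. The other two thirds should lack a distinct ring, and this stain will not separate surface spores from those in early compartments. Both exposed and spore-free cells should also show red cytoplasmic puncta from their ordinary late endosomes and lysosomes.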